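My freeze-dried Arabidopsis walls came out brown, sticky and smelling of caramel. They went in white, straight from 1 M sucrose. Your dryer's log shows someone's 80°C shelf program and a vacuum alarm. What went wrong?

Almost certainly, leftover sucrose melted into a syrup and cooked. Walls taken straight from 1 M sucrose carry about 340 mg of sugar per mL of trapped liquid, which can easily outweigh the walls themselves. Frozen sucrose solutions collapse above roughly −32°C during drying, so they can turn sticky even in a normal run. If that 80°C program ran with poor vacuum, your samples thawed and sat hot and wet. Especially in acidic buffer, sucrose then splits into glucose and fructose, which brown and react with proteins.

Check the log's timestamps against your run to confirm it. For proteomics or enzyme assays, I'd start again, because washing cannot reverse glycation or heat damage. The batch might serve for a rough cellulose measurement after thorough washing, but I wouldn't trust it for pectin or sugar composition.

Next time, wash the walls on 25 µm nylon mesh with cold 5 mM sodium acetate, pH 4.6, using 1 to 2 L per 10 g of starting tissue, and finish with a quick water rinse. A pocket refractometer is handy here, since the last wash should read the same as fresh wash solution. Freeze the walls in a thin layer at −80°C, then dry at about 0.1 mbar with the shelf at −20°C for 24 to 48 hours, finishing no warmer than 20°C. They should come out pale and fluffy.

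Before loading, run the dryer empty to confirm that it holds vacuum, checking the door seal, drain valve and pump oil if it doesn't, and verify which program is selected. If it remains unreliable, you can salt-extract proteins directly from the washed, wet walls.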